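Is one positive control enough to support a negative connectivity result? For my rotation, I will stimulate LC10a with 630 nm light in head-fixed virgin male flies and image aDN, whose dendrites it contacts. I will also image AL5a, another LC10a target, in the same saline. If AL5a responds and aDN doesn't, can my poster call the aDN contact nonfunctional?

No. AL5a tells you that your stimulation works, but it responds strongly under the very conditions in which inhibition suppresses the aDN signal. You should expect that split even though both pathways function.

Record your baseline, switch to saline with 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, and record again without washing out. Four 5 s trains, 20 s apart, using 10 ms pulses at 40 Hz will do. Include a condition with picrotoxin doubled to 300 µM, where the response is bigger. Draw your regions around the contacted dendrites and keep axons out of that average, as the clear signal is dendritic.

You also need a vehicle group and a drug-treated group raised without retinal, because stray transients can occur in picrotoxin. Trust only events that line up with the trains and don't appear in those groups.

I would expect the signal to cross the direct contact, but bath drugs could also let it through intermediate cells. On the poster, describe a response that passes these checks as a pathway uncovered by blocking inhibition.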